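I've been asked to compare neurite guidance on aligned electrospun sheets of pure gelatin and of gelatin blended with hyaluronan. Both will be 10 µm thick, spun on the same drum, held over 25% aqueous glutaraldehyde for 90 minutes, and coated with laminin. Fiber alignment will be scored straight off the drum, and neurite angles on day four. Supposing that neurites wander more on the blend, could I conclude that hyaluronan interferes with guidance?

The surface gets described before a processing step, and the cells meet it afterwards. That step is a wet one, even though nothing is dipped. A fine structure that softens with moisture can slump while it is still being fixed, and two materials needn't slump equally.

Gelatin fibers can fuse in this vapor. Hyaluronan attracts water strongly, so I suspect the blend could fare worse. If its ridges flatten, the neurites have less to follow, and I'd be blaming a biological signal for missing topography. So I couldn't conclude that yet.

I'll spin each sheet onto about 175 µm of polyvinylpyrrolidone (PVP) fibers and give the intact stacks the 90 minutes in the hood. The PVP will collapse into a film, but plain gelatin is known to stay fibrous and unthickened on it, probably because the backing soaks up moisture. I'll mount the stacks dry, gelatin upward, dissolve the PVP by immersion, quench in 2 M glycine for four hours, and wash before coating.

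The blend is untested, so I need electron micrographs of both materials, backed and unbacked, with about 100 diameters before and after crosslinking. I'll compare neurites only on sheets whose fibers are still distinct and similarly aligned.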